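## A flat z-average can hide coarsening

During weeks of storage, a particle-stabilised (Pickering) nanoemulsion can coarsen while its z-average diameter from dynamic light scattering (DLS) barely moves. Over a month at room temperature, DLS polydispersity roughly doubles, and analytical centrifugation shows droplet growth, sometimes with a second population. Judging by the z-average alone, you would pass a changing formulation as stable.

This happens in n-dodecane-in-water emulsions stabilised by PGMA–PTFEMA copolymer nanoparticles, across a range of particle loadings. Be alert whenever a storage claim rests on a flat z-average, especially if polydispersity is rising or the oil dissolves in water at even a few micrograms per litre.

The coarsening is driven by Ostwald ripening: oil dissolves from small droplets and moves to larger ones. Why the z-average misses it is unknown.

## Follow the whole distribution by centrifugation

Judge storage stability by analytical centrifugation, which reveals growth that the z-average misses. Overlay the volume-weighted distributions of fresh and aged samples, and look for a shift, a coarse tail or a second population. Report the standard deviation alongside the mean as a workable measure of broadening. DLS polydispersity is a cruder measure of width.

Workable settings are 1.0% v/v droplets in 2 mm cells at 500, 1000, 2000 and 4000 rpm, with 200 profiles per speed at 10 s intervals. Enter the oil's density as the droplet density (0.75 g/cm³ for n-dodecane). This ignores the denser particle shell, so use the results to follow relative changes.

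## When to rely on DLS

The z-average does track early ripening in fresh, diluted samples over roughly the first two and a half hours. The known blind spot concerns storage over weeks. It may extend to other particles and oils, so check your formulation before relying on DLS alone.

Measure replicate samples by both methods when fresh and after two to four weeks; without an analytical centrifuge, first try DLS polydispersity plus optical microscopy, though microscopy reveals only droplets of about a micrometre or more. If centrifugation and DLS agree, keep DLS, including polydispersity, for routine checks of that formulation over that period. If the width or coarse fraction grows beyond replicate scatter while the z-average stays flat, report the emulsion as changing and judge its stability from the full distribution.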